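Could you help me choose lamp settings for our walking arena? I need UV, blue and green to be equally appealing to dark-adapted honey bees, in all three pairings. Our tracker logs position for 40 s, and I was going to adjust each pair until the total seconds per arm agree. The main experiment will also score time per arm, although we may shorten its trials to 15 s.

Settle the trial length first, because a match over 40 s need not hold over 15 s.

Bees leave UV less readily, and equalising totals tends to dim it until only about a third go there first. UV then catches up late, so shortening the trial should favour blue or green.

1. Show each colour alone and count the proportion of entrants that walk out. Unequal proportions flag troublesome pairs.
2. Run each pair at several ratios. Using only your final window, calculate (tA − tB)/(tA + tB) from the arm times, fit it against log ratio and take the zero.
3. Verify with new bees that its confidence interval lies within a preset margin.
4. Inspect first entries and second-by-second occupancy separately. An early lead that reverses means two biases are cancelling.
5. If so, switch pairs or use measured baselines from controls given identical light exposure. More dimming will probably just move the bias.

Blue against green may well pass every check. These expectations rest on one apparatus, so let your own curves decide.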